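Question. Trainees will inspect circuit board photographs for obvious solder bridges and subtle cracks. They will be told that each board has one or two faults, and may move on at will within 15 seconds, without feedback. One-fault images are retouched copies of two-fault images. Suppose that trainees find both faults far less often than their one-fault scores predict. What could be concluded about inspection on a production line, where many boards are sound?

Model answer. Most readers would ask whether the paired faults are simply harder to see, but the same faults appear in both sets of images.

The real difficulty is that the shortfall is measured from a control which the procedure can influence. Whatever moves a control gets credited to the effect under study. In yeast, for example, DNA repair is scored against colonies from a control plasmid, and a mutant that maintains that plasmid poorly looks better at repair than it is.

Here the control is one-fault accuracy. A trainee who has found nothing knows that a fault remains and keeps looking, whereas one who has found a fault may stop. In laboratory search without feedback, such a promise raises single-target accuracy while hardly changing the rate of finding both. If boards behave similarly, the shortfall overstates the cost of a first find on the line.

Before drawing that conclusion, repeat the test without guaranteeing a fault. Say "zero, one or two", include sound boards, and allow finishing without a mark. Report one-fault and two-fault accuracy separately under each wording. If the promise inflated the baseline, removing it should lower detection of lone cracks and shorten the searches that miss them, leaving two-fault accuracy about the same.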